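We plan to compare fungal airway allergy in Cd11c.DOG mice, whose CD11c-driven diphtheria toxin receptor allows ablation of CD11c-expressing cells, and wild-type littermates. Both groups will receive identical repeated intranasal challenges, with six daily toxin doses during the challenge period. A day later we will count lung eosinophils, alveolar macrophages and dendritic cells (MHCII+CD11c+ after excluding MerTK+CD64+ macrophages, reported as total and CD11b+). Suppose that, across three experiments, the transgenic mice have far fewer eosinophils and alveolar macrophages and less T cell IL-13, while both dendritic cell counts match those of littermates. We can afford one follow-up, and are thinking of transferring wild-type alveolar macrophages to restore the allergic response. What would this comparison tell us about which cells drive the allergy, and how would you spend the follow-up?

Macrophages fall, allergy falls and dendritic cells appear unchanged, which invites the conclusion that alveolar macrophages drive the response. That inference holds only if normal dendritic cell counts mean that the relevant cells were present and functional throughout challenge.

Toxin exposure alone is an unlikely explanation because littermates receive it too, and chance is unlikely across three experiments. Macrophage contamination of the dendritic cell gate is largely handled by the MerTK and CD64 exclusion. Direct loss of activated T cells expressing CD11c remains possible, and would also undermine the macrophage reading.

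The larger difficulty is turnover. As a matter of known biology, alveolar macrophages recover slowly, whereas dendritic cells are replenished quickly, especially in inflamed lung. Dendritic cells are the intended targets in this strain, so normal numbers after six doses may well reflect repeated killing and replacement. Immature arrivals and MerTK-negative monocyte-derived cells could fill both reported gates while a subset that supports type 2 responses, such as CD301b-positive cDC2s, remains missing. The CD11b count cannot exclude this, because those replacements also express CD11b. Reduced T cell IL-13 fits such a loss at least as naturally as it fits macrophage loss.

Macrophage transfer would resolve little if it failed, since poor engraftment and missing dendritic cells would look alike. A rescue would be informative, but it stakes the only follow-up on the less likely explanation. Finer dendritic cell phenotyping alone could reveal a missing subset, yet would leave the macrophage claim untested.

The comparison thus shows that a toxin-sensitive CD11c-expressing population is required, without identifying it. The follow-up should remove alveolar macrophages independently, using airway clodronate liposomes against control liposomes, alongside the original toxin groups. Lungs should be examined during challenge as well as at the endpoint, with a panel separating CD301b-positive cDC2s from monocyte-derived cells, which also checks that clodronate spares them. Loss of allergy with that subset intact would support macrophages. The expectation, held with moderate confidence, is that allergy will survive macrophage depletion and track a hidden dendritic cell deficit.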